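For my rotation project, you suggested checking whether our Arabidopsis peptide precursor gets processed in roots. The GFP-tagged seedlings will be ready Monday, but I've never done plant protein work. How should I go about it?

Run an anti-GFP western on roots, alongside wild-type and, ideally, free-GFP controls. Before Monday, calculate the tagged precursor and product sizes, counting 27 kDa for GFP.

Cut 50 to 100 mg of roots per sample, blot dry and grind in liquid nitrogen. Add 2 µl of hot 2× reducing Laemmli buffer per mg before the powder thaws, which limits breakdown. Heat at 95 °C for five minutes, spin hard for ten, and load 15 µl on a 12% gel. Check loading with Ponceau.

A band at the predicted product size suggests processing, but one at 27 kDa alone doesn't, since plants often clip GFP off fusions. If signal is weak, enrich a native extract on anti-GFP beads with protease inhibitors. Check that the roots fluoresce before harvesting.

Seeing only precursor doesn't rule out processing, since you detect only the tagged pieces you recover. Recovery varies and may be fine here, but check the pellet and any liquid growth medium before calling it unprocessed.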